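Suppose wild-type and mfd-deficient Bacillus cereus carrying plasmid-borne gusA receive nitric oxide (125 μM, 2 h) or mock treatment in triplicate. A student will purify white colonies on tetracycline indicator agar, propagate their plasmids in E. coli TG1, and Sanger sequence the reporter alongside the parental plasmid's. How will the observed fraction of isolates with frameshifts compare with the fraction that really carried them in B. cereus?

Consider one plasmid during the two hours of nitric oxide exposure. It may acquire a lesion, which B. cereus either repairs or converts into a permanent mutation during replication. By the time a white colony has grown and been purified, many generations have passed. The plasmid entering E. coli therefore carries an ordinary, stable sequence change, with no remaining nitric oxide damage for the new host to process.

At first the mutant plasmid may share its cell with intact copies. Those would tend to make the colony blue, however, so choosing and restreaking white colonies largely removes mixtures before transfer.

The plasmid is then copied in TG1, where new errors could arise. TG1 has functional mismatch repair, and a rough rate of 10⁻¹⁰ to 10⁻⁹ per base per generation, over 2 kb and 30 generations, gives less than one mutation per ten thousand molecules. Even a hundredfold allowance for slippage leaves this below 1%. Moreover, Sanger sequencing reads the population consensus, so a new variant must arise almost immediately or outgrow the rest to be called. An already inactive gusA offers little advantage to further frameshifts or to reversion. Shifting the result would require such events in several percent of isolates.

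The observed frameshift fraction should therefore closely match the true fraction among the white B. cereus isolates, in both strains and treatments, provided reads cover the whole reporter. The parental sequence excludes pre-existing differences, and passage through TG1 needs no correction.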